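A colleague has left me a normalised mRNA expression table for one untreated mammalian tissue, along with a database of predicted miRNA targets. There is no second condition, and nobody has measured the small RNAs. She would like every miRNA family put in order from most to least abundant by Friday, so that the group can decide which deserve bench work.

The usual move is to sort families by mean target expression and read the order backwards as abundance, but the scarce end of that ranking doesn't hold. Families with elevated targets aren't detectably less abundant than those whose targets sit at background. Probably, once a miRNA is too rare to repress, becoming rarer changes little. Elevated sets also lean towards long, GC-poor 3′UTRs, so I could be sorting on gene features.

What I can deliver is a shortlist and an unranked remainder. I need expressed genes, conserved seed predictions, and families with over 50 expressed targets. Against all expressed predicted targets, I'll run one-sided Wilcoxon and Welch tests for lower log expression, accepting p < 0.1. My third measure is the number of targets under the background median divided by the number over it, with a similar number of top families accepted. Passing two measures puts a family on the shortlist.

I'll tell her this is a permissive screen. If she follows up by RT-PCR, we'll compare lowered and elevated families separately with unshifted ones, since the lowered group alone could create an overall correlation.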